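Two evolving populations each carry lasting mutations in ten genes, five of them shared, giving an overlap of 5/15. Give each five more genes with passing, unshared mutations, and overlap drops to 5/25. Their lasting changes are just as similar, yet they look less so.

In super-resolution imaging, a rare membrane protein yields only a sprinkling of dim spots. That probably lowers its correlation with a membrane marker, making it seem to have moved away. Both scores are depressed by something other than the property under study.

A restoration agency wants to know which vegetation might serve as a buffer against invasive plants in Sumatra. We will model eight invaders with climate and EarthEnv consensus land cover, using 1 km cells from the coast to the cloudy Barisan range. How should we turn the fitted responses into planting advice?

Any advice would rest on a number with two sources, and variation in either can be read as variation in the other.

| Score | Intended meaning | Other influence |
|---|---|---|
| Gene overlap | Repeatability | Passing mutations |
| Correlation | Shared location | Sparse signal |
| Class value | Cover | Map disagreement |

Invaders recorded where maps disagree can respond negatively to almost any class. The agency could then plant a supposedly resistant vegetation type that the weeds readily enter.

Since consensus values combine cover with agreement, widespread declines may reflect uncertain classification. Begin by tabulating response directions for all eight species, looking for contrasting classes that all fall while none rises. Next, map each pixel's maximum class value, omitting open water but including land classes left out of the models. Compare it with suitability, and compare presences with background, since no standard threshold exists. If suitable sites lie where the maximum is low, obtain field data or finer independent imagery before naming any vegetation as avoided or blaming edges.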